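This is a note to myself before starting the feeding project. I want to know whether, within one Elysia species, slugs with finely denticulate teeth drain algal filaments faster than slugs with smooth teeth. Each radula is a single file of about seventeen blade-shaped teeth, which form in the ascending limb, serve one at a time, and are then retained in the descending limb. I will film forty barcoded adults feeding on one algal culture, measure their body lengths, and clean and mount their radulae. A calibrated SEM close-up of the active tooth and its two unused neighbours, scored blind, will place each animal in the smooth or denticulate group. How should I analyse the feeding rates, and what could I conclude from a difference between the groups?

Each slug contributes one tooth category, so my sample size is forty however many filaments I film. The obvious analysis compares the animals' mean log drainage rates by category, adjusting for body length. What could make that category misleading?

Cryptic species could, but barcoding covers that. Wear could turn a denticulate tooth smooth, but the unused neighbours would reveal it. Calibrated, blind scoring makes it unlikely that my expectations will create the groups.

I am still treating three consecutive teeth as evidence of what kind of animal this is. That works if an individual makes the same tooth throughout life. These three were made at nearly the same time, so their agreement says little about that. I know that sacoglossan teeth enlarge as the animal grows, and that tooth form in some Elysia can change with diet. Smooth and denticulate slugs might therefore be the same kind of animal at different stages or with different feeding histories. Either could affect drainage through pumping strength or practice. One algal culture during filming does not erase that history, and length is a weak guide to age in a soft animal that shrinks when starved.

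The descending limb lets me check, because it preserves earlier teeth in order, and they will already be on the mount. I will score the whole row of about seventeen, recording position and tooth size. If older teeth are denticulate and the unused ones smooth, the animal has switched, since wear cannot add regular denticles. The reverse pattern is more ambiguous, although a transition at a similar tooth size across animals would suggest development. I think switching is a real possibility, but I cannot say it is likely in this species.

I will keep the length-adjusted regression and report the rate ratio with its confidence interval. If rows are uniform, a difference supports an association between feeding speed and a persistent individual tooth type. If they switch, it links speed only to current tooth form. In neither case will I have shown that denticles cause faster drainage.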